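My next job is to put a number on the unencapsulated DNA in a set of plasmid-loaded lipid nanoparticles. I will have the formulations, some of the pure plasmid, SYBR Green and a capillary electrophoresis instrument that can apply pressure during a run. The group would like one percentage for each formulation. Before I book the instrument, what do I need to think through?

The cargo is plasmid, so I can't trust settings just because they resolve free mRNA. In bare silica at +10 kV and 0.6 psi, free plasmid co-migrates with the particles, and a lone peak wouldn't show complete encapsulation.

I'll suppress electroosmotic flow with a dynamic neutral coating and use −10 kV at 0.6 psi. That puts free DNA first, though it blurs particle subpopulations. The evidence for all this is qualitative and covers just one plasmid, about 3 kb, with ALC-0315 particles, so mine might differ.

Spiking with plasmid and disrupting with propanol (10–50% v/v, 10 minutes, room temperature) should each raise the early peak where pure plasmid runs. I also need plasmid, intact particles and two known spikes in both modes, to see whether a separate peak grows by the right amount.

Area share won't do, since opening particles brightens the signal. If a mode passes, I'll try dividing free DNA in intact aliquots by total DNA in fully disrupted ones, using matrix-matched standards for each. If both fail, I'll retune the voltage-to-pressure ratio and recheck before reporting anything.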